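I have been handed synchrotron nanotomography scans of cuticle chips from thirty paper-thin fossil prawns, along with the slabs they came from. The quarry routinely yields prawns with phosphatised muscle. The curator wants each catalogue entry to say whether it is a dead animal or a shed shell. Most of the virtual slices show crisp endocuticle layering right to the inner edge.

My instinct is to write "probable carcass", but that rule comes from thick-shelled lobsters. Thin prawn moults can keep even their finest inner laminae, so these scans alone justify only "indeterminate".

I need the slabs. Because muscle normally survives here, its absence means something. I will search each body under visible and 365 nm ultraviolet light, then compare spectra from seemingly empty ones with local muscle and cuticle, since both glow. Muscle means carcass. A well-exposed body verifiably without it is a moult, most confidently if only the carapace is missing. Everything else stays unassigned.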